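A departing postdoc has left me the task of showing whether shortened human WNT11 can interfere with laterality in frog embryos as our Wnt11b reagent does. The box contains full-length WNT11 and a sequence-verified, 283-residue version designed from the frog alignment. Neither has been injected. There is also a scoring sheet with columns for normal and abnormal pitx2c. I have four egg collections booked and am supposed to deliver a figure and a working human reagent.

What matters most is getting more endpoints cloned before the eggs arrive. The inherited version has a native ending and the conserved cysteine, but human WNT11 cut there accumulates poorly and inhibits weakly. Ending at 271 brings protein to roughly wild-type levels and improves inhibition. Shorter isn't a general rule, though, because frog Wnt11b loses strength with the same trim.

1. I'll build 271 and, budget permitting, a neighbor on each side to compare with 283. None will carry a C-terminal tag or linker, as extra residues can ruin activity.

2. Within each clutch, I'll give equal dorsal mRNA doses of every truncation, full-length WNT11 and our Wnt11b reagent, leaving some siblings uninjected.

3. I'll probe a western with an antibody whose epitope survives in the shortest human construct. Each band gets divided by its loading control and expressed relative to full length. This is only a rough measure of abundance, so instability would remain an inference. Dimers on a non-reducing gel wouldn't establish potency.

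4. The scoring sheet needs four columns: left, right, bilateral and absent. Inhibition raises the absent count, while too much active ligand mostly raises the bilateral count. I'll choose on absent pitx2c together with good protein levels. Both kinds of ligand disrupt gastrulation and lower β-catenin reporter activity, so those readouts can't decide.

5. I'll inject the winner as plasmid and look for reduced nodal1 in the left-right organizer, which better survives the later, milder expression. Even 271 may trail the frog reagent here. I'll also attempt rescue with wild-type ligand.

6. The first collection will be a pilot that sets numbers for each construct. I expect 283 to need more embryos than the frog reagent, but there is no dependable ratio.

My bet is 271. So few cuts have been examined that a neighbor could still beat it.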